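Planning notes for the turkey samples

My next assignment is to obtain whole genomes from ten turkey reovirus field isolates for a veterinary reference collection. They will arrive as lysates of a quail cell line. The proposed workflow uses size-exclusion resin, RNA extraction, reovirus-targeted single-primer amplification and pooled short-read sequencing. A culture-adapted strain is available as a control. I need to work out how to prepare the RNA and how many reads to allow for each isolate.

My main concern is how much of each library will be quail. With avian reovirus field isolates from lysed chicken cells, host nucleic acid survives the resin and can leave a few percent of reads viral even after amplification. For quail cells that is a risk I need to check. I will not budget from the control, since at least one vaccine strain can far outyield field isolates.

Host rRNA depletion is the first thing to try. It usually gives a viral majority in sonicated chicken LMH lysates, but I cannot assume that figure here. I need probes that match quail ribosomal and mitochondrial RNA.

I will clarify 350 µL of lysate, apply two 45-minute rounds of 100 µL of 50% Capto Core 700 slurry, and extract. For a few isolates I will set aside some untreated RNA so that I can see what depletion does in these cells.

The hybridization takes 12 µL of RNA, 1 µL of the DNA probes at 10 µM, and 2 µL of hybridization buffer. It gets 2 minutes at 95 °C, cooling at 0.1 °C per second to 22 °C, and a 5-minute hold. From that I take 5 µL into a 10 µL reaction with 2 µL of RNase H. Next comes 2.5 µL of DNase I in 40 µL. Each digestion runs for 30 minutes at 37 °C. A 2.2X bead cleanup follows, and only then reverse transcription and amplification. The DNase and beads may account for some of the benefit, so neither is optional.

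For the pilot, I will try 200× mean depth, hoping for 30× on each segment. After subtracting quail reads I will assemble de novo and check for all ten segments, about 23.5 kb together, because good depth can accompany an incomplete genome.

Depletion costs far less than a failed run. I will order matched probes and fix the read allowance only after the pilot.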